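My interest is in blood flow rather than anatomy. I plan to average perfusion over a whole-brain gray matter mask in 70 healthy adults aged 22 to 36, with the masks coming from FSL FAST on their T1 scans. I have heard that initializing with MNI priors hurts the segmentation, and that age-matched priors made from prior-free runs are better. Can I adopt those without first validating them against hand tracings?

Yes. For healthy people of these ages, FAST's gray matter fits hand tracings worse with MNI initialization than without priors, and best with the priors you describe. Using the mask for perfusion does not alter that.

Segment everyone without priors, align the partial volume maps within five-year age bands, and average each tissue. Leave out any MNI-seeded maps, whose errors partly survive averaging. Register the appropriate averages to each volunteer and segment again with `-A` and `-a`, adding `-P` so that they also shape the final classification. Go ahead with those masks.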